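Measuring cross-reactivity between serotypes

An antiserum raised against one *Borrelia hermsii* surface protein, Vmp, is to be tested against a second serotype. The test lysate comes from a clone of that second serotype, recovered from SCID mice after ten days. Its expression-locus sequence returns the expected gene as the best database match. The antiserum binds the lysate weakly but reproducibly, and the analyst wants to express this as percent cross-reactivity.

First establish what the lysate contains. Serotype switching continues in animals without antibodies, and day-10 material will probably include variants, which could account for the binding. A best database match does not exclude them. Examine the raw trace for superimposed peaks, and digest the amplicon beside that of the inoculum. If the source is mixed, repeat the measurement with recombinant Vmp or a typed, earlier harvest. Timing data are sparse, and day 3 has support only from immunocompetent mice, so verify it in SCID samples before relying on it.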